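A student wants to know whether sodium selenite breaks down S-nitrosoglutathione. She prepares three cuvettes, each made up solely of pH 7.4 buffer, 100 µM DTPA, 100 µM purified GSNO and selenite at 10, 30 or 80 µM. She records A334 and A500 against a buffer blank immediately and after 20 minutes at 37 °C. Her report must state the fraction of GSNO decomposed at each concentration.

Question 1: When can a late reading understate GSNO decomposition?

Answer: With thiol and around 10 µM selenite or higher, secondary products can add absorbance that subtracting A500 fails to cancel. Extent must then come from the time-course minimum and spectra.

Question 2: Does that apply to these cuvettes?

Answer: It does not. They contain enough selenite, but no free thiol to generate those products.

Question 3: How should she calculate her result?

Answer: She should use her two readings as usual. With A = A334 − A500, the fraction decomposed is 1 − A_final/A_initial.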